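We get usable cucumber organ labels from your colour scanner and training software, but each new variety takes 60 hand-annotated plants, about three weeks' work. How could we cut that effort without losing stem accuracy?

I'd fine-tune your existing model on about 10 plants of each new variety, labelled by correcting its predictions. Cucumber varieties share enough structure that most of those 60 plants are probably teaching it what it already knows.

First train one base model on all the varieties you've annotated. Run it on the new scans and choose plants that span the ages and shapes, including some it handles badly. Spend your correction time on stems, petiole junctions and tendrils, since blades usually transfer well.

Fine-tune at about a tenth of the original learning rate, mixing old and new plants in each batch. Give stem points extra weight in the loss, and vary brightness and hue so that the model doesn't depend on one variety's colour.

Try heavy jitter on the training coordinates too, since noise that visibly blurs organs can curb overfitting on small sets. Compare unclipped Gaussian noise with standard deviations of 0, 2, 4, 8 and 12% of plant height, choosing by validation stem IoU. Keep colours and the original normals as inputs, as it may hurt without them.

Keep another five carefully labelled plants aside for checking stem IoU and length. Label these from scratch, because it's easy to accept a plausible prediction. If accuracy falls short of your usual level, add five of the worst segmented plants from the remaining scans and repeat. I'd budget for 15 to 25 plants in total, or about a week, and more for a very different growth habit.

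You can check that budget without any new annotation. Leave one finished variety out of the base model, fine-tune on 5, 10 and 20 of its plants, and see where stem accuracy catches up.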